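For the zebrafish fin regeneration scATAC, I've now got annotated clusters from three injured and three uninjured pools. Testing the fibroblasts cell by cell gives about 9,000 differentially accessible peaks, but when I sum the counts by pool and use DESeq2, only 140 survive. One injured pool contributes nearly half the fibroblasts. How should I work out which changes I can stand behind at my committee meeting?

Build your claims on the pseudobulk result. Your replicates are the six pools, and testing cell by cell treats thousands of related cells as independent, so the quirks of that large injured pool can look like injury effects. The 140 probably understate the biology, but they come from the right test.

First, plot a PCA of the variance-stabilized fibroblast counts and compare cell numbers, TSS enrichment and preparation dates across pools. DESeq2 accounts for library size, so the large pool is mainly a worry if it also differs in quality or cell state. Filter weak peaks, for example by requiring ten counts in at least three pools, and include batch in the design if the pools were processed in pairs.

Then rerun the analysis leaving out each pool in turn. Judge this by fold changes, since significance will fall with fewer replicates. Also downsample the large pool to a typical cell count. I'd stand behind peaks that pass 5% FDR in the full analysis, separate the injured from the uninjured pools consistently, and keep their direction and most of their effect without the large pool. Agreement with edgeR's quasi-likelihood test adds reassurance.

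Check fibroblast subclusters too. If the large pool is rich in blastema cells, some differences may reflect a change in the mix of states. Plot the proportions per pool, and test within states wherever each pool has roughly 50 cells or more.

If few peaks hold up, you may still have a solid result at the level of programmes. Average chromVAR motif scores by pool and compare those six values. AP-1 motifs are a sensible positive control in regenerating fin.

For the committee, show the PCA, a heatmap of the robust peaks across all six pools, fold changes with and without the large pool, and tracks for two or three loci. Call everything else candidates, and if they ask what would strengthen it, propose more pools before more cells.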